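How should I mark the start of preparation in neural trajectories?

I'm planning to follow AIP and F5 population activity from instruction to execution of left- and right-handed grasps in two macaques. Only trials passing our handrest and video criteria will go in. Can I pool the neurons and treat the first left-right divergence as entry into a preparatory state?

The natural first move is pooled PCA, but one animal could drive that divergence. Accepted trials can contain tiny hand-revealing movements, which might explain early tuning, though the evidence stops at one macaque.

Keep continuous motion, referenced before the cue. In each monkey, decode the instructed hand from it across cue and delay with a cross-validated linear classifier, and compare against shuffled labels. At shuffled performance, proceed. Reliably above it, recompute trajectories from motion-matched trials and equally large random subsets. If the divergence vanishes only with matching, don't mark it as preparation.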